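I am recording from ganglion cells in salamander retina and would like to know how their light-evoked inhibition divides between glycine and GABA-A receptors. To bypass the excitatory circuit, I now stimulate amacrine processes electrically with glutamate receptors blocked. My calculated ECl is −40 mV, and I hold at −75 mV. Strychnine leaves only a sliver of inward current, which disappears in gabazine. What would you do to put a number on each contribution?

Add a voltage series to every recording before interpreting that sliver. Current equals g × (V − E), and your solutions may not predict E. In some mammalian neurons, these two IPSCs reverse 10–15 mV from each other and as much as 30 mV below ECl. That could leave your GABA response with only a few millivolts of drive. Reports are inconsistent, so test whether salamander cells behave this way.

With a caesium and QX-314 internal, stimulate late in 800 ms steps spanning −105 to +15 mV in shuffled 10 mV increments. Repeat under strychnine, then verify full block with gabazine added. Remove the fitted baseline and average each response over an identical window.

Plot those averages against voltage corrected for junction potential and series resistance, and fit splines. Subtracting the strychnine curve from control isolates glycine, while the strychnine curve itself gives GABA-A.

Read off both reversals, then use the slopes at −60 mV to calculate g_GABA/(g_GABA + g_gly) for each cell. Should the reversals match, your original current comparison will serve.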